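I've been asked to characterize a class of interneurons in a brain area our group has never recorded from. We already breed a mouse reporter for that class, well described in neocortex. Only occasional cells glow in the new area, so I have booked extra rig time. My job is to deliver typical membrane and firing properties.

A transgene often labels only a subset of interneurons, and that subset can change between regions. My occasional cells could therefore be another type, which extra recordings alone won't fix. G42 does this, marking fast-spiking neurons in neocortex but adapting, high-resistance ones in piriform.

I'll compare their distribution and physiology with local cells from a broad Cre line, stain for the class marker, and patch neocortical controls in the same slices. Sparseness alone proves nothing, but if my cells group separately, I won't present them as typical.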